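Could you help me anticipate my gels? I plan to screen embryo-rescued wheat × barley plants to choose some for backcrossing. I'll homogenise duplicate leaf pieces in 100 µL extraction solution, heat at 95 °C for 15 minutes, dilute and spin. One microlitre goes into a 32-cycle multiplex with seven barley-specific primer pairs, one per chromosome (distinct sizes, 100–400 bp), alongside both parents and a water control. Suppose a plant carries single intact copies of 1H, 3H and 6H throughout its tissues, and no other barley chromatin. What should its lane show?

Let's follow the three targets from leaf to gel. We start with one copy each of 1H, 3H and 6H per nucleus. Because the chromosomes are intact and present throughout the plant, both leaf pieces contain all three primer targets.

When we homogenise and heat, some DNA stays in unbroken cells, and the rest is released, denatured and partly fragmented. The spin removes more with the debris. None of these losses favours a particular chromosome, and targets of 100–400 bp survive this treatment well. Could we lose them by taking only one microlitre? A nucleus here holds roughly 20 pg of DNA, so even one nanogram supplies about 50 copies of each target. Thirty-two cycles should make that visible, and a leaf extract will probably supply more. Inhibitors travel with the DNA, but dilution and the small input limit them, and serious inhibition would tend to weaken the whole lane.

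In the tube, our targets sit among abundant wheat DNA and share reagents. Could the primers copy wheat instead? They are barley-specific, and the wheat parent checks that under the same conditions. Could one product crowd out another? It would need a large efficiency advantage, which the barley parent would reveal, and our three targets start at equal copy number with only three of the seven pairs making product. On the gel, shorter products bind less dye per molecule, so we may see uneven brightness without losing a band.

We should therefore see three bands, at the sizes assigned to 1H, 3H and 6H, in both duplicates, with nothing at the other four positions. The barley parent should show all seven, and the wheat and water lanes none, apart from possible primer-dimer below 100 bp. Our bands may be fainter than the barley parent's, so we score presence and avoid reading copy number from intensity.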